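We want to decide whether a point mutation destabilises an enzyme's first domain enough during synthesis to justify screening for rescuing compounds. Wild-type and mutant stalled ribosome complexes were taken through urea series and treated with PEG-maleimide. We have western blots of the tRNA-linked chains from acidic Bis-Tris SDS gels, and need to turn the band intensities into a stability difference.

These chains still carry tRNA, so intermediate urea can speed their migration despite SDS. If boxes capture fractions p and q of labelled signal L and unlabelled signal U, the apparent labelled fraction is pL/(pL + qU). This equals L/(L + U) only when p = q. A band dipping out of a fixed box breaks that equality, biasing the stability difference.

Therefore, locate bands in a PEG-free series and box each lane individually. Evidence covers only one protein system, so digest incubated portions with RNase A. Level digests identify a tRNA-dependent shift, rather than cleavage or unfolding.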